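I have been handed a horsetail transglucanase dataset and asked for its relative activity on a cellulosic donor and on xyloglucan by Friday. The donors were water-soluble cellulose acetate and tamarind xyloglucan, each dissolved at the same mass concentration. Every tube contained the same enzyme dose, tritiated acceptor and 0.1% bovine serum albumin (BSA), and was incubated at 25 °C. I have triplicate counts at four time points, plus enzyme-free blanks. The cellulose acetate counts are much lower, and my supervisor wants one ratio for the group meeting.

A rate measured on insoluble cellulose depends on how many chains the enzyme can reach, as well as on how well it acts on them. On paper or cotton, 0.1% BSA can leave activity strongly suppressed, probably because enzyme sticks to the fibres. Tidy replicates would not warn me of that.

If I had such a donor, I would titrate BSA from 0 to 10% on both substrates, expecting that around 3% might lift the cellulose rate selectively. I would also measure how much activity I could elute from the fibres, relative to enzyme that had never touched them.

Do these tubes contain anything of that kind? The word "cellulose" caught my eye, but this cellulose acetate is water-soluble and was dissolved, just like the xyloglucan. Neither reaction had fibres to hold the enzyme. High BSA is generally unnecessary when all donors are soluble, and a retention test would have no solid to test. The existing mix is suitable, so I will do the ordinary analysis.

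1. I will subtract the matching enzyme-free blank from each count, since background may differ between donors.

2. I will plot corrected counts against time and keep the interval over which each response is linear.

3. I will fit a slope for each replicate series, then calculate the mean and its uncertainty for each donor.

4. I will divide the mean cellulose acetate slope by the mean xyloglucan slope, carrying both uncertainties through. The enzyme doses were equal, so they cancel.

5. I will report that ratio with the donor concentrations, acceptor, temperature and 0.1% BSA.

I can read a lower slope as lower activity on this derivative under these conditions. My slide will name the donor in full, so that nobody takes the number as a measurement on native cellulose or a prediction for cell walls.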